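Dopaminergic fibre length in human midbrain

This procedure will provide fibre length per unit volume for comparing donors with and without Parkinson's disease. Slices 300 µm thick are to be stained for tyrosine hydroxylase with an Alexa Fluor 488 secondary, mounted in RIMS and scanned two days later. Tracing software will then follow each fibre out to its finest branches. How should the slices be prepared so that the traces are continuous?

RIMS contains iohexol, which dims xanthene dyes, including Alexa Fluor 488. Faint branches may therefore drop out of traces.

1. Image spare stained slices in buffer to establish their starting signal.
2. Divide them between RIMS and OPTIClear, whose lower iohexol content lessens the dimming but doesn't remove it. Allow at least six hours at 37 °C for equilibration.
3. Rescan at tracing depth after two days, with identical settings, to mirror the real acquisition.
4. Adopt OPTIClear if fine fibres show better signal over background, since tracing depends on that. Otherwise, keep RIMS.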